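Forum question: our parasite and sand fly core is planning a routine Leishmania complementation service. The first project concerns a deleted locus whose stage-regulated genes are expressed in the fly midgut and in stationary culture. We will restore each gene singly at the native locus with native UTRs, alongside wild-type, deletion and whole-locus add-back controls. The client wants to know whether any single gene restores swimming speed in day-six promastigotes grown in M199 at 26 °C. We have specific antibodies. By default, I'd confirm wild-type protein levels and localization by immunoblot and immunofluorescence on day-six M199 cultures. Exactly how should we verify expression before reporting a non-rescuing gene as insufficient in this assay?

A failure to rescue is informative only if the restored protein is present, at about the right level and in the right place, in the cells whose swimming you measure. Here those cells are day-six promastigotes in M199 at 26 °C, which is the material you already propose to test.

The obvious worry with stage-regulated genes is that a construct can behave properly in culture and still be misregulated in the midgut. That would matter for a claim about development in the fly, but your client is asking about cultured cells, and these genes are expressed in stationary culture. Fly infections would not change the interpretation. Leishmania also controls expression largely after transcription, so foreign UTRs or episomal copies can distort abundance. Native UTRs at the native locus remove most of that risk, and any shortfall from restoring fewer copies would show on your immunoblot against wild type.

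A normal band could conceal mislocalized protein or expression in only some cells, but immunofluorescence reveals both, with the deletion line defining background for your specific antibodies. The deletion line might also carry an unrelated swimming defect that no gene from the locus could repair. Your whole-locus add-back tests that directly. Finally, a protein might be unstable or misplaced without a partner from the same locus. Your checks would catch that too, and you would describe that line as failing to restore normal expression.

I see no remaining risk that calls for more verification, so go ahead with your default. Run the immunoblot and immunofluorescence on the day-six cultures used for the swimming measurements, alongside your three controls. Where abundance and localization match wild type and the whole locus rescues, you can report a non-rescuing gene as insufficient on its own to restore swimming speed under these conditions.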